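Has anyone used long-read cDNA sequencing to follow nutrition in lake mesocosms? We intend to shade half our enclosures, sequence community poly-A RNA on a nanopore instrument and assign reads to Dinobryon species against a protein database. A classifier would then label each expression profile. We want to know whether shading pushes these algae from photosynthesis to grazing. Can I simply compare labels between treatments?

Check the labels first, because long reads still need a reference for assignment. In coastal dinoflagellates, swapping that reference can create or erase a predicted trophic switch, which is reason to test your lake algae too. Assign the reads again using another database containing your species, with settings unchanged. Compare labels for enclosures classifiable both ways, and inspect summed photosynthesis, carbon fixation, digestion, fatty acid degradation and autophagy expression for contradictions. Report a predicted shading response if both databases give it and those pathways fit. Otherwise, show both results as unresolved.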